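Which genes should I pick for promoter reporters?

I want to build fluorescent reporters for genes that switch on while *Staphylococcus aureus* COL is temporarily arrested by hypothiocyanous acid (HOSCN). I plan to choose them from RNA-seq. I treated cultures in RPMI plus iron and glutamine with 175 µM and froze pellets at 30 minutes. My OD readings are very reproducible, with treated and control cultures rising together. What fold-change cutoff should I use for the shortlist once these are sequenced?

Hold off on sequencing, because your curves say those cells were never arrested. They may have changed their transcription, but no cutoff can make them a sample of stalled cells.

The most useful change is to switch to LB. People expect broth to quench HOSCN and thiol-poor RPMI to preserve it, yet COL is more sensitive in LB. Expect a reversible lag of about an hour near 135 µM and about two hours near 250 µM. In your medium, even 250 µM has little effect on growth, for reasons that remain unsettled.

Here is how to get the samples you need.

1. Prepare HOSCN just before use with lactoperoxidase and filter off the enzyme. Quantify it with 2-nitro-5-thiobenzoate, taking mol/L as ΔA412 × dilution factor / (2 × 14,150) for a 1 cm path.
2. Bring three separate LB cultures to OD540 0.5 and divide them. Always dose at that density, since the bacteria clear the oxidant.
3. Give single additions of 0, 95, 135, 175 and 250 µM, equalized with buffer, and track OD for around four hours.
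4. Pick a dose whose lag extends well past harvest and ends in recovery. Your 175 µM and 30 minutes should suit LB.
5. Make sure colony counts at harvest are no lower than before dosing. Otherwise your shortlist may partly reflect dying cells.
6. Check the HOSCN reductase gene *merA* before submitting RNA. Look for induction on the order of 30-fold by Northern blot, or roughly 100-fold in the eventual RNA-seq.

Then rank candidates against matched LB controls, with *merA* as your positive control.

If the reporters must work in RPMI, test your maximum dose in both media with one batch. Arrest only in LB points to the medium, while arrest in neither calls for a stock check. Support for this ranking is limited to COL, so retitrate before moving to another strain.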